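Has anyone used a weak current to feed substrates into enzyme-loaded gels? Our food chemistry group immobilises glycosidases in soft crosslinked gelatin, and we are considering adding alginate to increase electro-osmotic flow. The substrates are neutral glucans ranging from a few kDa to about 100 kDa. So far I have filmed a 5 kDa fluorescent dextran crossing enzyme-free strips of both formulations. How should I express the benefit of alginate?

Run neutral tracers spanning your substrate range through both formulations, for example at 5, 20 and 100 kDa. There may be a different benefit at each size.

Gelatin can hold back large molecules even at 2%, costing them perhaps half their mobility. An anionic polymer can flip the trend so that they travel fastest. Dividing one gel's value by the other's then magnifies the size effect, and your 5 kDa films could badly understate the gain for long glucans. Support for this is slim, comes from polyacrylate blends and varies between labs, so you need to test alginate directly.

Use your process liquid and at least three strips per formulation. Obtain each field as current times measured resistance divided by strip length. Time the front for equal spells with power on and off, subtract the off speed from the on speed, and divide by the field.

Graph those mobilities against size, and report the alginate-to-plain ratio for each tracer. If the biggest dextran leads, check its label for charge, but bear in mind that the lead may be real.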